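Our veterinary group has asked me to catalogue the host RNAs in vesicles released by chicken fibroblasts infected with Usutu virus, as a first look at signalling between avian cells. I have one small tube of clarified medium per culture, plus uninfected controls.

Most people would precipitate immediately and filter out viral sequences later, wasting reads and retaining any virion-associated chicken RNA. I will instead dose all tubes with 1 U/mL RNase A, warm them to 56°C for an hour, spin (3,000 × g, 15 minutes, 4°C), and precipitate the supernatant. Warming should breach virions while sparing vesicles, but it takes the enzyme to clear the exposed RNA. I am extrapolating from West Nile virus, so I will first verify vesicle survival and loss of both infectivity and viral RNA.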